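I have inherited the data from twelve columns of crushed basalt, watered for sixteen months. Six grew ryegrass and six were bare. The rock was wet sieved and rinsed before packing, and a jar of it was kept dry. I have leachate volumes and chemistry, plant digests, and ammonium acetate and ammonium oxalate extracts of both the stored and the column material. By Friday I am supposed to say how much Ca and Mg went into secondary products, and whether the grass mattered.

I should compare planted columns with the equally leached bare ones, and report the pools simply as acetate-extractable and oxalate-extractable. The jar is a tempting zero, but crushing probably left reactive faces and fines that survive rinsing and wear away during leaching. Final minus initial then equals new secondary material minus lost extractability. With basalt, that could easily be negative even if something precipitated.

For each pool, I need (extract molarity − reagent blank molarity) × extract volume in litres × column dry mass / subsample dry mass. I will confirm that all solids were extracted identically, show initial and final amounts together, and label their difference a net change in extractability. Planted minus bare, with its uncertainty, gives the relative effect of the grass.

Leachate export less inputs, plus plant uptake, goes in a separate table as minimum release. Folding in a negative extraction difference would erase real dissolution.

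Unless element ratios and grain surfaces support new phases, Friday's answer on secondary formation is "unresolved", with the final pools as upper bounds on the secondary material these reagents recover.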